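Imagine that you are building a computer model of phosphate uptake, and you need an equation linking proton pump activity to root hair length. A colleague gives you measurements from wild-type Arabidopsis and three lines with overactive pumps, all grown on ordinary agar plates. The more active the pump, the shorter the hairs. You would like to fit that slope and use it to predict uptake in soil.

Your slope could have the wrong sign. Ask yourselves where those protons go. They enter agar containing just 0.5 g/L MES, the pH drops, and the hairs quit growing early. Hold the pH steadier, and those same lines can outgrow wild type. So have your colleague grow every line on both ordinary plates and 10 mM MES plates, starting at pH 5.7, and measure at one age. Fit a slope for each medium. If the decline flattens or reverses, your model needs external pH as a separate variable.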